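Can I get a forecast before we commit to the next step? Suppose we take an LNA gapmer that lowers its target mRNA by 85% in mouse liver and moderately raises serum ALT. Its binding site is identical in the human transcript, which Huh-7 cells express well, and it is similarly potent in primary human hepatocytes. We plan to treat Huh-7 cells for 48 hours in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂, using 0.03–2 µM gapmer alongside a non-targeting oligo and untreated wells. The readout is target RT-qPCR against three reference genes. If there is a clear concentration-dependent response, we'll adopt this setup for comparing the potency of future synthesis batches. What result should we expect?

This gapmer works in mouse liver and primary human hepatocytes, and Huh-7 cells express the matching transcript. Sequence mismatch and an inaccessible site are therefore unlikely obstacles. The main uncertainty is delivery, because hepatoma lines take up naked oligonucleotides much less productively than fresh hepatocytes do.

At the ordinary calcium level of DMEM, I would expect weak activity after two days. Adding 9 mM to a medium containing phosphate and serum should generate fine particles that promote productive uptake. Much more calcium could give coarse precipitates and injury, but with 10% serum restraining particle growth, this recipe should sit in the useful range. Forty-eight hours should also allow uptake and RNase H cleavage without the overgrowth of a much longer culture.

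Good delivery raises the possibility that the doses are too high to show a slope. With lipid transfection, 30 nM could already be saturating. Calcium-assisted uptake is generally less efficient, so I expect partial knockdown there, although it may already exceed half. Toward 2 µM, further oligo should add little. Most of the information about batch potency will therefore lie in the lowest few concentrations.

The ALT rise makes me consider whether off-target cleavage could distort the top of the curve. It could, but moderate liver injury in a mouse doesn't imply extensive death in Huh-7 cells within two days, and target loss should appear at lower exposure. Three reference genes make a normalization artefact less likely, while the non-targeting oligo should reveal general chemistry effects.

My forecast is clear, concentration-dependent knockdown that flattens at roughly 80 to 90% in the upper part of the range, with little change from the non-targeting oligo. I expect you to adopt the setup. I would add two dilutions below 0.03 µM to define the low end of the curve, since a weaker batch could look identical on the plateau. I am fairly confident of the response, and considerably less sure of its midpoint.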